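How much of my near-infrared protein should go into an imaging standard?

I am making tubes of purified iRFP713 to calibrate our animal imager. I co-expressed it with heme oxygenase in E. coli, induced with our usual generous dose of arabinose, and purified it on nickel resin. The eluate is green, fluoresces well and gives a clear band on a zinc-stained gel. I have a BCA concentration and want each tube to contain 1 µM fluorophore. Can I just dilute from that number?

Best answer: BCA counts chains whether or not they carry biliverdin, so you first need the fraction that do. Color, fluorescence and zinc staining show only that some are loaded. A published stoichiometry won't settle it, because loading can depend heavily on induction, probably through protein synthesis outrunning the biliverdin supply.

1. Grow one culture with your usual arabinose concentration and another with a tenth of it, then purify both. This is the step most likely to improve your material. With the biliverdin protein smURFP, such a reduction can take loading from roughly a fifth of chains to most of them.

2. Run each preparation on denaturing intact-protein LC-MS. Find the empty (apo) chain and the loaded (holo) chain, about 583 Da heavier. Sum spectra across the elution of both before deconvoluting. This works because your chromophore is covalently attached, whereas noncovalently bound pigment would be lost.

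3. Calculate f = holo/(apo + holo) from the intensities, assuming the two forms ionize similarly. A dimer carries 2f chromophores on average. Choose your preparation by f as well as yield.

4. If you need fuller loading, give the weakly induced material a tenfold molar excess of biliverdin. A smURFP recipe to try is 40 µM protein and 400 µM biliverdin in PBS with 10% fetal bovine serum, shaken for 24 hours at 37 °C.

5. Repurify on nickel resin to remove serum and free pigment, then repeat the MS and protein assay. The apo peak should shrink, and chromophore absorbance per unit protein should rise.

6. Multiply the molar chain concentration by the final f, and dilute from that value.

The expectations above rest on limited smURFP evidence, so let your own titration decide for iRFP713. Don't count on step 4 to rescue a mostly empty batch, since near saturation is established only from well-loaded starting material.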